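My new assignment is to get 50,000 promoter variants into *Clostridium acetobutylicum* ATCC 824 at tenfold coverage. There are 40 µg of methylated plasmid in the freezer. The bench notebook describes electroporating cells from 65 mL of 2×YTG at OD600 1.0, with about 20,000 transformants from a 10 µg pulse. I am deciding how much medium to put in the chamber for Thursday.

The obvious move is more pulses, but four would exhaust my DNA for only 80,000 clones. I need more receptive cells, which means trying early exponential growth. I will stop at OD600 0.2–0.25 and prepare 320 mL, about five times our usual amount, so that small pellets do not tempt me to wait. After two cold anaerobic washes, everything goes into 1.6 mL. Yield could rise by up to three orders of magnitude. Not every lab sees that improvement, so I will first test empty vector against our old preparation with matched outgrowth.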